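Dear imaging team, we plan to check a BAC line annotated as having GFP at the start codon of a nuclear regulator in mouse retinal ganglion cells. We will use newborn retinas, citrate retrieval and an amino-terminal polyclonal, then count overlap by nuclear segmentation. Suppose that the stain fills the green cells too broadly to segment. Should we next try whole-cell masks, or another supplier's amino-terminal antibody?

Both options keep the same recognition step, and tests that share one tend to repeat each other's mistakes. On blots, antibodies from separate vendors can converge on a false band, probably because their target regions overlap.

A nuclear protein apparently filling green cells would suggest that the antibody is seeing GFP with a native fragment attached. Whole-cell masks would convert that into almost perfect overlap, and the second antibody might agree. You could end up approving a line that labels the wrong cells.

An annotated replacement can retain coding sequence, so investigate that next. Send us nontransgenic sections for comparison in single confocal planes, including higher gain for faint native signal. Sequence the genomic junction, compare retained residues with the immunogen, and stain other cells expressing any fusion. If it is recognised, drop those overlap counts. Buy an antibody against a region missing from the fusion, or use in situ probes against RNA that the transgene transcript lacks.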